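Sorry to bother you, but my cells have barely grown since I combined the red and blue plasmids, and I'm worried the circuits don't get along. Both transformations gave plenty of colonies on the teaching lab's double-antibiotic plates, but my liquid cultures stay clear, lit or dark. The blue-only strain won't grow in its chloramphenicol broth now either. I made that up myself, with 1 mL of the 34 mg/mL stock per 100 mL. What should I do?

Your broth has ten times too much chloramphenicol. Adding 1 mL of 34 mg/mL stock to 100 mL gives 340 µg/mL, and the usual concentration is 34 µg/mL, enough of an excess to stop even resistant cells. That explains why the blue-only strain fails too, and the colonies on your double-antibiotic plates suggest the plasmids get along fine.

- Make fresh broth with 100 µL of stock per 100 mL, or 5 µL for a 5 mL culture. You can also rescue the chloramphenicol-only broth by diluting it tenfold with sterile plain medium.
- Check the second antibiotic before adding it, since most stocks are also meant to be diluted 1:1000.
- Inoculate from colonies on your plates, rather than the clear cultures, and grow them overnight in foil so the circuits stay in their dark state.
- Run the blue-only strain alongside in chloramphenicol alone, plus a tube of the double strain without antibiotics to confirm the colonies are alive.

You should have cloudy cultures by morning, though cells carrying two plasmids may be a little slower. If only the double strain in selective broth lags, match both antibiotic concentrations to the teaching lab's plates, as low-copy plasmids often do better at 15 to 25 µg/mL chloramphenicol. Once it grows, freeze a glycerol stock before you start the light experiments.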